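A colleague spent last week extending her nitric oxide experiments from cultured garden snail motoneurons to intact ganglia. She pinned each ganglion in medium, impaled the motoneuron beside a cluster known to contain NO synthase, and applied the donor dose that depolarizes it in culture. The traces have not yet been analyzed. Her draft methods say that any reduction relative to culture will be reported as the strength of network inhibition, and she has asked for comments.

The recordings are useful, but that subtraction cannot identify network inhibition. Culturing takes away the surrounding NO as well as the synapses. The adjacent cluster could be keeping the motoneuron's response at its ceiling without making a single contact with it. A flat trace would then mean that NO was already acting fully.

The main revision is to see whether the dose works once the ganglion stops making NO. She should incubate fresh ganglia in 1 mM L-NAME with 100 µM 7-nitroindazole, beginning with one to two hours and adjusting until longer treatment brings no further recovery. This targets the synthase while sparing the machinery that responds to NO. She also needs new controls kept in vehicle for the same period, since last week's ganglia had no such incubation.

Both groups should then receive the culture dose of donor, whose action does not require the enzyme. In every recording, including those from culture, she should measure voltage between spikes at 30 seconds and 3 minutes and subtract the predose voltage. The deciding comparison is inhibited versus vehicle tissue. A larger response after inhibition, approaching that in culture, would favor saturation by endogenous NO.

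She can check that reading by asking whether inhibition makes the baseline more negative and whether an NO scavenger does likewise. If the donor response fails to recover, opposing synaptic input remains a candidate, alongside incomplete enzyme block, limited drug penetration and changes caused by culturing.

Cadmium or low-calcium saline would not settle the matter. Either can disturb both NO production and the calcium-activated potassium channels on which NO acts.

Her conclusions should stay modest. The basis for this approach is a single cell type, and recovery is indirect evidence of saturation. Her cluster might release too little NO, or release it too rarely, which is why the added groups are needed.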